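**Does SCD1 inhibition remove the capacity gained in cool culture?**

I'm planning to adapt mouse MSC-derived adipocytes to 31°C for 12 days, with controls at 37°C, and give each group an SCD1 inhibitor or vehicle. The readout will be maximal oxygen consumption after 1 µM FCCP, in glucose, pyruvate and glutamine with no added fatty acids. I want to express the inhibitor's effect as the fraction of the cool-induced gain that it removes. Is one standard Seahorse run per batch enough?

**Best answer:** In these cells, the gain in maximum depends on the temperature at which you measure it. Adapted cells beat controls in a 31°C assay and tie with them in a standard 37°C assay, although their basal rate is around 2.5-fold higher in both. Your fraction would have a denominator near zero.

Put all four groups on each of two plates, and run one at 31°C and one at 37°C. Titrate FCCP for every group at each temperature, and subtract the rate remaining after rotenone and antimycin. Within each temperature, calculate gain as adapted maximum minus control maximum, separately for vehicle and inhibitor. Then use:

Fraction removed = 1 − (gain with inhibitor ÷ gain with vehicle).

Why does the warmer assay hide the gain? Nobody has pinned that down. Warming might bring adapted cells near a ceiling, or it might allow controls to catch up.

You can proceed without settling that. Report every maximum with its assay temperature, and calculate the fraction only where the vehicle groups clearly differ, which you should expect at 31°C.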